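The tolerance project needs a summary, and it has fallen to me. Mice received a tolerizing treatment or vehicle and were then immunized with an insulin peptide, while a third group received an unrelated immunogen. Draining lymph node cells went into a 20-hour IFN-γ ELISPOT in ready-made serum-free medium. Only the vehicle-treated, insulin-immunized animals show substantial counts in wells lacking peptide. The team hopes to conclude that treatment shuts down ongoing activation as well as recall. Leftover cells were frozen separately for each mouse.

Before I credit the treatment with two effects, I need to know whether both readouts are really recall. The ready-made medium may contain albumin or other proteins to which insulin-primed cells respond. Tolerized mice could lack those responsive cells, and the unrelated immunogen might never have primed them. That would give exactly this pattern without any ongoing activation. Subtraction could also understate recall in the vehicle group and so hide part of the treatment effect.

The deciding experiment is to put the same cells in two media. One will be the original product, rerun so that I cannot confuse freezing with a change of medium. The other will be RPMI plus 2 mM glutamine, 0.1 mM nonessential amino acids, and customary levels of sodium pyruvate and penicillin-streptomycin, free of serum, albumin and replacements.

That recipe supports day-long splenocyte assays, but the evidence is slight and does not cover lymph node cells. I will first check that mine stay viable in it and answer a positive control after 20 hours.

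Then I will divide every mouse's sample, across all three groups, using the allotted medium for suspensions, peptide dilutions and final volume. Both arms need wells with no peptide, an irrelevant peptide and the matching peptide. My starting amounts will be 400,000 cells per well and 20 µg/mL peptide. For each animal and arm, I will list background beside the specific response, which is matching-peptide spots less no-peptide spots.

Background that comes back in the product but drops away in RPMI, with recall preserved, is medium-dependent. I would then assess tolerance from RPMI wells alone. Losing both signals would send me back to viability and the positive control. Keeping the background in both media would favor the team's idea, though it would not prove it. Today's summary will make no claim about the cells' state at harvest.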